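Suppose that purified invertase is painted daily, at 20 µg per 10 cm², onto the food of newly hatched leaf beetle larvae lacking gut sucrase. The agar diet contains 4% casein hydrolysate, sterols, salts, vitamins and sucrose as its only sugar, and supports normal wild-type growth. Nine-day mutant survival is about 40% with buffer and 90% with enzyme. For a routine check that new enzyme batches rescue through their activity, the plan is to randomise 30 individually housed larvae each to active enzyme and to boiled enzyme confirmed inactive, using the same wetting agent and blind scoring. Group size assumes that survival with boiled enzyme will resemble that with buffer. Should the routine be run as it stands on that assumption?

The group size depends on boiled enzyme giving little or no rescue. The 40% figure comes from buffer, so the question is whether boiled invertase supplies anything useful that buffer does not.

The most obvious candidate is protein, since an inactive enzyme is still food. However, 10 cm² of diet only a millimetre deep contains about 40 mg of casein hydrolysate, two thousand times the daily 20 µg dose. Even larvae grazing just the top tenth of a millimetre would find the dose adding about half a percent to the amino acids available there. The diet also supports normal wild-type growth, so there is no evident shortage for such a trace to relieve.

Sugar deserves more attention, because usable carbohydrate is what these mutants lack, and invertase can be heavily glycosylated. Yet even if half its mass were fully digestible glycan, it would supply about 10 µg a day across the whole surface, of which a hatchling eats a small part. That is negligible beside the energy already available from the casein hydrolysate. Active enzyme can matter at this dose because it releases many times its own mass in hexoses.

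Residual catalysis could therefore narrow the gap, but the boiled material is confirmed inactive. The wetting agent is shared, individual housing makes each larva a separate replicate, and randomisation and blind scoring address allocation and observer bias. None of these leaves a credible route to substantial rescue in the control arm.

The remaining consideration is the statistical margin. With 30 larvae per group, the expected counts are about 27 and 12 survivors, giving power above 95% at a two-sided 5% level. If control survival drifted up to 50%, power would still be around 90%, so boiled enzyme need only resemble buffer approximately.

That resemblance remains an expectation, but the dose and diet support it well, and the design tolerates a reasonable departure. The routine should be run as it stands.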